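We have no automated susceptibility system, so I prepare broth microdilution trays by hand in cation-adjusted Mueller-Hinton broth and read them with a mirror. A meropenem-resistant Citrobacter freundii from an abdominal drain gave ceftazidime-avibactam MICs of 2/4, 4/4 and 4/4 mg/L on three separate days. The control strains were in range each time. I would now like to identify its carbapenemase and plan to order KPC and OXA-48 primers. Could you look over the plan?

Order NDM, VIM and IMP primers too. Hand-made trays can miss a metallo-β-lactamase (MBL) just as an instrument can. Cation adjustment sets calcium and magnesium, and the broth may still hold too little zinc for a functional MBL to produce resistance. Neither repeats nor routine controls expose this. How many carriers are missed depends on the collection, so for any species record MBLs as less likely but still possible until tested.

Should an MBL gene amplify, warn the clinicians that the susceptible MIC is unreliable. Then establish whether the enzyme works, since a truncated gene could also explain your readings.

Suspend the isolate in broth with and without 5 mM EDTA, and incubate a 10 µg meropenem disk in each tube for four hours. Incubate the disks overnight on susceptible E. coli. Meropenem inactivation in the plain tube, with a zone gain of 5 mm or more from EDTA, indicates an active MBL. Only then is zinc a reasonable suspect. Otherwise, sequence the gene and check for a serine carbapenemase masking the gain.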